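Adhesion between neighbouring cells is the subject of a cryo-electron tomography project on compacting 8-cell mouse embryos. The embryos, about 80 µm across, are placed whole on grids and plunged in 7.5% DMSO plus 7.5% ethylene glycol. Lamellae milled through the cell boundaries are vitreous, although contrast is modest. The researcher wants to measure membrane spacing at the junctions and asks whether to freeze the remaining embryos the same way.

**1. When is 7.5% of each cryoprotectant too much?**

It is excessive when carried over to isolated 6/8-cell mouse blastomeres, which are only about 35 µm wide. Those cells vitrify in 2.33% of each, although 1.75% falls short. Tripling their dose sacrifices contrast and hampers particle alignment while the ice looks perfectly good.

**2. Does that concern apply to these grids?**

It does not, because these embryos are frozen whole. An 80 µm specimen cools more slowly, and 7.5% of each is the appropriate recipe for it. The single-cell dose would risk crystalline ice, and separating the cells would destroy the junctions being measured. Modest contrast is an expected cost of keeping them.

**3. How should the work proceed?**

The researcher should continue as before. The embryos pass through KSOM containing both agents at 1.75% each for 3 minutes, 2.33% for 3 minutes, 3.5% for 6 minutes and 7.5% for 3 minutes. They are then blotted, plunged into ethane and milled across the contacts, with the usual ice check on each lamella.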